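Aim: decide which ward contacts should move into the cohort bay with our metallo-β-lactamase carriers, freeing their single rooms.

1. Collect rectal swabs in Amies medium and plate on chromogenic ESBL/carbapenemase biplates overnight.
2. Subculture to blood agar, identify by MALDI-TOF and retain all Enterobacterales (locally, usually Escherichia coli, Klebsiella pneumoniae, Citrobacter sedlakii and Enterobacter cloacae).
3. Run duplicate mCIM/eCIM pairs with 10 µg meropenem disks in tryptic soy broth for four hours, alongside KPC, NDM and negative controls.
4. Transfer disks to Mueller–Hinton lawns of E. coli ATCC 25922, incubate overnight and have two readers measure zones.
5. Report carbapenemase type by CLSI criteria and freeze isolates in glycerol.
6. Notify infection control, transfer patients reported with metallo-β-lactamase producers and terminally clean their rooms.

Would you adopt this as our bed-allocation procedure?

The costly error here is a false metallo-β-lactamase call, because it moves someone from a single room into a bay where they could acquire the real thing. The question is therefore how specific the final result is for your organisms.

Growth of ordinary ESBL producers on the biplates is not itself a problem, since most will be mCIM negative. An isolate carrying both serine and metallo-enzymes can be reported as serine only, but that patient stays in a single room, so the immediate consequence is limited.

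The harder issue is that eCIM attributes any sufficient zone increase to zinc removal from the enzyme. EDTA also damages the outer membrane and can impair growth, so the two tubes may contain different amounts of active bacteria and enzyme. That matters little for a strong KPC producer, which destroys the disk either way, but it could matter when meropenem breakdown is marginal. Citrobacter sedlakii carries a chromosomal class A enzyme, Sed-1, which can get it through the ESBL side of your plate. If abundant enzyme slowly depletes the disk over four hours, and EDTA reduces that activity indirectly, the zone could increase by the required 5 mm without any metallo-enzyme. Enterobacter overproducing AmpC can likewise give misleading mCIM results. Your control strains would not expose this species-dependent behaviour, duplicates would repeat it, and no step requires carbapenem resistance before testing.

Even a correct result does not distinguish NDM from VIM or IMP, so carriers sharing the bay could exchange enzymes they did not already have.

I would adopt the procedure with one change: before any transfer, require PCR or a lateral-flow immunoassay on the isolate to confirm the same metallo-β-lactamase family as the bay's occupants carry, leaving unconfirmed patients in their rooms. This should add minutes to hours. I am unsure how often your isolates would be miscalled, but confident that the risk is too serious to move patients on mCIM/eCIM alone.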